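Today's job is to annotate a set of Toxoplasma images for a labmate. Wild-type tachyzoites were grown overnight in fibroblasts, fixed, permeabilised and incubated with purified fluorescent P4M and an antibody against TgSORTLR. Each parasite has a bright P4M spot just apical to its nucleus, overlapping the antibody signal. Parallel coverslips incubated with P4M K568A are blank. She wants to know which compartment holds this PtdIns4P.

A hasty "Golgi" label would be wrong if the probe had built the spot. That happens when living parasites express plenty of a tight binder and accumulate dense granule cargo in an apical vesicle cluster. But these parasites first met P4M after fixation, when there was no traffic left to stall. I therefore have no need for an expression series or a weaker probe. I'll measure colocalisation as usual and, given the TgSORTLR overlap and blank binding control, annotate the spot as PtdIns4P at the Golgi/trans-Golgi.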